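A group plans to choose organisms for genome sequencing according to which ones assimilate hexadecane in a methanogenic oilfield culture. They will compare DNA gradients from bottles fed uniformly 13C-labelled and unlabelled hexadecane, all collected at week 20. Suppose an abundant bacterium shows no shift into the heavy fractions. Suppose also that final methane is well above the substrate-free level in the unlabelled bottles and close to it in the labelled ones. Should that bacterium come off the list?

**Does the missing shift show that the bacterium does not use hexadecane?**

No. The labelled bottles show little sign of degradation, so even a true degrader would have little heavy DNA. Such cultures can start many weeks later on labelled hexadecane, and these gradients compare an active community with a largely inactive one.

**Does the methane difference show that 13C inhibits the bacterium?**

No. Ordinary carbon isotope effects are small, and the cause of such delays is unknown. Sensitivity to nearly pure 13C is possible, but so is an impurity in the stock.

**What evidence should decide the sequencing list?**

The group needs gradients from corresponding growth phases. They should inoculate labelled, unlabelled and substrate-free bottles from one culture, at least three each, with labelled spares and extra months available. No fixed delay can be assumed, so they should measure methane every one to two weeks, subtract background, and harvest active bottles in each treatment's exponential phase. Until then, the bacterium should stay on the list.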